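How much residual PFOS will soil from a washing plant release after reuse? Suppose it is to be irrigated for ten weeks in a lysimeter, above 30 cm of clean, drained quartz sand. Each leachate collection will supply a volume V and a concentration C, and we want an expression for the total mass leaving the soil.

Each reading arises after water crosses both soil and sand. Beneath contaminated topsoil, such a bed retains PFOS, delaying the main breakthrough by months; assume storage under washed soil too. Whatever leaves the soil is either collected or still in the bed, so:

release = Σ(C × V) + PFOS in the bed.

Early on, the sum alone can fall far short. Beforehand, therefore, drip dilute PFOS through outlets with and without sand at the intended unsaturated flow. If the added lag is appreciable against planned drainage, try less or no sand in miniature, checking fines and wetness. Obtain the final term by extracting any bed used.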